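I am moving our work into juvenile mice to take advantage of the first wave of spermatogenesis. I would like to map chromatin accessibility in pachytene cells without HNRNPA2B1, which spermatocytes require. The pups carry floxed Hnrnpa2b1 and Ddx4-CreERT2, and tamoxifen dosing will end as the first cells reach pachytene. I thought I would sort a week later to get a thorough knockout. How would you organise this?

I would sort much sooner. Deficient spermatocytes die rapidly in the first wave, just as in adults. In adults, most spermatocytes lack the protein two days after the final dose, but apoptosis leaves hardly any late pachytene cells by day 6. Pachytene is then dominated by protein-positive cells, probably ones that escaped deletion. Your libraries could end up describing cells that still have HNRNPA2B1.

Day 2 is the adult harvest time, and the best day for your pups could differ somewhat, so begin with a small pilot.

1. Fix testes from two or three knockouts and age-matched, tamoxifen-treated controls on days 0, 2, 4 and 6 after dosing.
2. Stain for HNRNPA2B1, SYCP3 and H1t, using the controls to establish which stages should be present at each age.
3. Count pachytene cells per tubule and score the negative fraction at each stage. A whole-testis blot would confuse depletion with cell loss.

Sort on the earliest day when pachytene cells are mostly negative and still numerous, and stain an aliquot before making the libraries.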